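Under the microscope, the small clone made by a luminal mammary progenitor can be invisible in its gel. Scoring wells by eye then makes these progenitors seem rarer than they are. Replating the apparently empty wells exposes them.

In single-cell genome sequencing, a true deletion should appear in every read from the affected chromosome. Alignment errors leave a few looking normal, so requiring unanimity throws away real mutations. In both fields, imperfect positives are dismissed before anyone examines them another way.

Exercise.

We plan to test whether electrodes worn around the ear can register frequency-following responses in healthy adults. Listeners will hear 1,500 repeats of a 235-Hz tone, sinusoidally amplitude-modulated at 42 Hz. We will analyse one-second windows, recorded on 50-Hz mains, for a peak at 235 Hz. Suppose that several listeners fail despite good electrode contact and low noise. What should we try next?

Solution. These failures all come from one compulsory criterion, and such criteria consistently miss whichever true cases take another form. Listeners without a carrier peak are our empty-looking wells or vetoed deletions. With conventional scalp electrodes, some healthy people show a response only at a sideband, perhaps because neural contributions cancel at the carrier. If that also happens around the ear, we would underrate the device.

Before collecting more data, reopen the existing spectra. The sidebands lie at 235 ± 42 Hz, or 193 and 277 Hz, and both avoid mains harmonics. Retest every listener at all three frequencies, accepting any that passes at 0.05/3. Apply the identical rule to silent epochs and to recordings with the sound tube clamped, since stimulus leakage contains sidebands too. Real responses should disappear in those controls. Only listeners who fail at all three frequencies remain non-detections.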